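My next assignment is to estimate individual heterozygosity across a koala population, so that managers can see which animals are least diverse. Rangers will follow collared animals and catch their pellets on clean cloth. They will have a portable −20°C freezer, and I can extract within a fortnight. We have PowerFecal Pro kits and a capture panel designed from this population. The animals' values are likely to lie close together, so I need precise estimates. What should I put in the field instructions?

Each estimate will rest on the loci called in that animal, so precision starts with the rangers. If I just tell them to freeze the pellets for me to shave, I will be missing about two thirds of the panel. A wash made before freezing misses about a sixth, which gives me around two and a half times as many loci.

They will therefore carry 5 mL tubes containing 800 µL of CD1 lysis buffer. Within two hours of defecation, they will add one intact pellet, invert 10 times, remove the pellet and freeze the tube immediately. I must spell out both the shaking and the removal, since a pellet frozen unshaken in buffer loses about half the loci.

I will start the kit with that liquid, give it an hour at 65°C and seven minutes of vortexing at top speed, finish extracting, elute in 100 µL and concentrate to 50 µL. After checking missingness, and separately checking agreement between repeat pellets, I will calculate heterozygosity from the washes.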